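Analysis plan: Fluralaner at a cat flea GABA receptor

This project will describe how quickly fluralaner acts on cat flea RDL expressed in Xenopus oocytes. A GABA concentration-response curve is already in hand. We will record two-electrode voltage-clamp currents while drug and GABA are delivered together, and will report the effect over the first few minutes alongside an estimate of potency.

Each current will reflect both the drug's arrival and what it does once bound. An allosteric antagonist may initially potentiate, which a simple decay fit cannot capture. On unexposed fly RDL with low GABA, lotilaner raises the first peak by roughly 30% and lowers later ones by a similar amount. Evidence does not establish this for fluralaner or flea receptors, so we will test both directions.

Previously unexposed oocytes will receive five 30-second GABA pulses at EC10 or below, one per minute, followed by five with drug. Peak and end-of-pulse currents will each be expressed as 100 × test / corresponding fifth control.

The primary outcome will be the first drug peak, with its confidence interval across cells. Pulses will never be pooled, since opposite effects could cancel.

A known open-channel blocker should inhibit during pulse one. The inactive enantiomer, checked for chiral purity, should remain within about 10% of control.

Potency will come from other oocytes, preincubated for 75 seconds per concentration and tested near EC50. We will not extrapolate any overshoot to treated fleas.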